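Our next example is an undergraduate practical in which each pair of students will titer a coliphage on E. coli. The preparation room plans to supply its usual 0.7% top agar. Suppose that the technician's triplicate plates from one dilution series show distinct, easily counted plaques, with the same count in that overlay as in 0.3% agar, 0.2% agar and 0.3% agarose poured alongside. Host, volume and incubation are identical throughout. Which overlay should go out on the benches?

A plaque appears when a phage infects a cell and its descendants spread through the lawn, killing enough bacteria to leave a visible hole. They have to travel through gel, and a concentrated gel slows them. For a T5-like phage on E. coli in a thick overlay, conventional top agar gives much smaller plaques than 0.3% agar and only a quarter to a half of the titer. So you are right to pause when you see 0.7% in a protocol.

Now look at the technician's plates. The softer overlays give the same count, and the plaques at 0.7% are already easy to read. Those are the two things we need to know. Agreement does not mean that every infectious particle makes a plaque, but it does tell us that softening recovers nothing extra for this phage and host.

The students can count as usual, divide by the volume plated and multiply by the dilution factor. Send out the 0.7% top agar, and give every pair the same recipe.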